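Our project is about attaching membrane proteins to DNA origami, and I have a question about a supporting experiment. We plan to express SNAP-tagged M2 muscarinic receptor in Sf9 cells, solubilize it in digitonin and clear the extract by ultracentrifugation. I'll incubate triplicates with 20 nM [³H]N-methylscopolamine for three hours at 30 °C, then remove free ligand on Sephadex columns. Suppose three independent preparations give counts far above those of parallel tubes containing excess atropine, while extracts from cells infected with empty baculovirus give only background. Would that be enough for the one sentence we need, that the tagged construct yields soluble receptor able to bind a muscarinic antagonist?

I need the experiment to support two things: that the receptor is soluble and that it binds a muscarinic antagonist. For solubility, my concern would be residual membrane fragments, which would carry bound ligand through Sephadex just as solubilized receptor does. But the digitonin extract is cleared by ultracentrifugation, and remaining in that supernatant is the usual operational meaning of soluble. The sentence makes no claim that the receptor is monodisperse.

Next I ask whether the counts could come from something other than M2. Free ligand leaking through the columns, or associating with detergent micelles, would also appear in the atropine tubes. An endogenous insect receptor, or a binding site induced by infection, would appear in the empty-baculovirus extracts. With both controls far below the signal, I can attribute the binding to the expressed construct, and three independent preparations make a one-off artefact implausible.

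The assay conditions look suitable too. They only have to give detectable specific binding, and the supposed result is that they do. I don't know this construct's affinity in digitonin, or whether binding has settled by three hours. Could either unknown make the sentence false? A different ligand concentration or incubation time might give more counts or fewer, which would matter if I were converting them into an affinity or a number of sites. But atropine-blocked binding that appears only when M2 is expressed requires receptor able to bind, wherever on the time course I happen to sample it. Receptor decay or loss of ligand on the column couldn't create that pattern either.

Some molecules might have lost their SNAP tag, but the sentence says only that the construct yields soluble receptor that binds an antagonist. Whether the tag is present and reactive is a matter for the attachment experiments.

Those results would be enough for a claim this narrow. I would run the three-hour assay as planned and use the sentence as written.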